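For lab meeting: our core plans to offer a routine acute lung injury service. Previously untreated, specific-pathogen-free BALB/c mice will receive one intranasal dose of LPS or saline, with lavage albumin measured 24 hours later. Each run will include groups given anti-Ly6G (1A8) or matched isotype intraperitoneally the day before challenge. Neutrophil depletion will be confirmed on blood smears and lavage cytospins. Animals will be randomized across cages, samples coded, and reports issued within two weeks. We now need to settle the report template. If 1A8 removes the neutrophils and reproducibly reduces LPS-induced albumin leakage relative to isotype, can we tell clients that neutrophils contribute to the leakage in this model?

The claim rests on whether 1A8 could reduce leakage by some route other than removing neutrophils. The first candidate is loss of other cells. That would be a serious objection with anti-Gr-1, which also recognizes Ly6C and can deplete monocytes, but 1A8 is selective for Ly6G. General effects of injecting rat IgG are covered by the matched isotype. Clearing antibody-coated neutrophils does engage macrophages in a way the isotype cannot mimic, but that happens largely in the liver, spleen and marrow, beginning a day before a local airway challenge, so it is a remote explanation for protection in the lung.

The next concern is whether depletion is real and lasts long enough. Bound 1A8 can mask Ly6G and make surviving neutrophils disappear from a flow plot, but you are identifying them by morphology, and your cytospins check the airspace itself. Anti-rat antibodies and marrow compensation can undermine prolonged treatment, whereas your mice are previously untreated and the experiment ends about 48 hours after dosing. Any breakthrough would show on the slides and would tend to shrink the difference you are looking for.

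Then there is the readout. Lavage albumin is a direct, standard indicator of protein crossing the alveolar-capillary barrier, and the saline animals establish how much comes from instillation and lavage alone. Variable intranasal delivery and occasional bloody samples add noise, but with randomization, coding and replication across runs they are unlikely to keep favouring the depleted group.

Finally, the wording matches the experiment. Saying that neutrophils contribute does not imply that they account for all the leakage or identify how they cause it, so residual leakage after depletion is no contradiction.

So yes, the risk of misleading clients is low, and you can go ahead with the service as designed. When those results are obtained, the template can say that neutrophil depletion reduced lavage albumin relative to isotype, indicating that neutrophils contribute to LPS-induced leakage at 24 hours in this BALB/c model.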